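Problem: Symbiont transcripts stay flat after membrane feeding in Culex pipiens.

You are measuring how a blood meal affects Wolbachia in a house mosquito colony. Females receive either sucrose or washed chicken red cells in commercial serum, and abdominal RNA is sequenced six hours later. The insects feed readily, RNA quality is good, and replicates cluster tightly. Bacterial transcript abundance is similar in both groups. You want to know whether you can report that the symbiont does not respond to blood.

Blood components, including complement, can remain active inside the midgut for hours, and heat inactivation disables some of them. Commercial serum is often sold already heated. Such a meal can miss a symbiont response and alter hundreds of host transcripts, however clean the replicates look.

Read the supplier's certificate first. If the serum was heated, report only that no change was detected after a meal containing heat-inactivated serum. A claim about blood requires a matched unheated group, which you can obtain as follows.

1. Confirm by PCR that the colony carries Wolbachia.
2. Obtain unheated serum or plasma and split each donor's supply. Hold half at 56°C for 30 minutes, and keep the remainder fresh or promptly frozen.
3. Combine each half 1:1 with the same washed red cells. Note any anticoagulant, since EDTA inhibits complement, and check activity by hemolysis assay.
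4. Feed both meals and sucrose in parallel. Collect at least four pools of five abdomens per group at six hours, and preferably later too. Let pilot variance determine final replication.
5. Deplete ribosomal RNA, because poly(A) selection loses bacterial transcripts. Allow for bacterial reads being only about one in a thousand. Divide symbiont reads by host-mapped reads and multiply by one million.
6. Estimate three contrasts with confidence intervals. Unheated versus sucrose comes closest to natural feeding, unheated versus heated isolates heating, and heated versus sucrose describes the processed diet.
7. Verify by RT-qPCR using 2^−ΔCt, where ΔCt is the groEL Ct minus the Ct of a stable host reference such as RP49. Run DNA qPCR to separate bacterial growth from increased transcription.

The evidence comes from Aedes albopictus and is thin, so your second contrast is the test of whether Culex behaves similarly. A difference would implicate heating without proving that complement is responsible.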